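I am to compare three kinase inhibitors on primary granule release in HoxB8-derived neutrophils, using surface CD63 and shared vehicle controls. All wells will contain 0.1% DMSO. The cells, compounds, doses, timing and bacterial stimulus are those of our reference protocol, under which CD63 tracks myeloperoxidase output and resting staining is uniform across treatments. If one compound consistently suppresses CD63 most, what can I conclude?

Solvent effects are the obvious worry, but DMSO is matched throughout.

What gives me pause is using one marker to speak for one compartment, since other carriers could keep the signal up. That is probably why some signaling defects leave half the CD63 response with no myeloperoxidase release, making a strong block look weak. Defects that lower resting CD63 can also spoil a shared baseline.

To mislead me, though, a compound must either uncouple marker from cargo or move the resting level. Our reference protocol excludes both for exactly these compounds and conditions, so I am not extrapolating.

I will stain as planned, use the shared controls and average three independent experiments. If the lead exceeds the noise, I can call that compound the strongest blocker of release at these doses.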